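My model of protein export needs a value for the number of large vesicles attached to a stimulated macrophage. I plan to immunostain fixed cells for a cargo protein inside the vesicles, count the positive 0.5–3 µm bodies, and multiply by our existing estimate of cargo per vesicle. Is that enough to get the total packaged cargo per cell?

Stained counts come from whichever fragile vesicles survive processing. Just 0.01% SDS plus 0.004% Triton X-100 can detach them, so routine permeabilization would shrink your total badly. Instead, use 0.0015% SDS plus 0.0006% Triton in PBS for 8 minutes at room temperature, give one gentle wash, and keep later solutions free of detergent. Around half can still be lost, so enter your total as a minimum. That fraction is only approximate, so measure your own retention by dividing transmitted-light counts per cell after staining by those taken just after fixation.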